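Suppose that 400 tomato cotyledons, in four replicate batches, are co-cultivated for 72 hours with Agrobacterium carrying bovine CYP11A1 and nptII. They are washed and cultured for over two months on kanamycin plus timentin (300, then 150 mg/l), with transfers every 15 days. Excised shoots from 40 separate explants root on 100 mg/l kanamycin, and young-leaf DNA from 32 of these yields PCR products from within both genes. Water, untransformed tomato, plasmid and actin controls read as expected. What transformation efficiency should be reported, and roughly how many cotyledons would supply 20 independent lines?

The calculation depends on whether the 32 PCR-positive plants are real, independent transformants. Their origin on separate explants establishes independence, leaving the reliability of the two screens to consider.

Surviving Agrobacterium could supply both PCR products, since washing does not remove every bacterium, timentin can suppress without eradicating, and none of the listed controls tests for carryover. However, the DNA came from young leaves formed long after inoculation, following more than two months of regularly renewed antibiotic. The excised shoots also rooted on 100 mg/l kanamycin, which strongly inhibits untransformed tomato roots. A false line would have to both escape that selection and carry detectable bacteria in its new leaves. An occasional case is possible, but eight would be needed just to lower the efficiency from 8% to 6%. A PCR for a vir gene would check the lines that are kept.

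Timentin could also weaken selection, because its ticarcillin can slowly inactivate aminoglycosides such as kanamycin. Fresh medium every 15 days and the reduction to 150 mg/l limit this effect. Moreover, 80% of the rooted shoots were PCR-positive, which fits effective selection with some escapes or chimeras, and the eight negative plants are already excluded from the count.

The efficiency to report is therefore 32/400, or 8%, defined as independent, kanamycin-rooted, PCR-positive plants per co-cultivated cotyledon. The 10% figure describes rooting alone. At 8%, about 250 cotyledons would supply 20 independent lines on average, but would fall short nearly half the time. Starting with about 350 gives an expected 28 lines and roughly a 95% chance of obtaining at least 20 if the same rate holds.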